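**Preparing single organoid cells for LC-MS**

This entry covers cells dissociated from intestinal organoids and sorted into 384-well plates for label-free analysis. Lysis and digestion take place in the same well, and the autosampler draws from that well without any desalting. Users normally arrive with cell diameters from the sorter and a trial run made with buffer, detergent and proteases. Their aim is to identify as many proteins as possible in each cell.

1. Include fresh dithiothreitol (DTT), initially 1 mM, in the digestion mix. Without it, disulfides and oxidation keep cysteine peptides from being identified.
2. Leave out alkylation, because it adds contamination and losses.
3. Bring finished digests promptly to about pH 2 and chill them. Acid keeps the uncapped thiols from readily reoxidizing.
4. Remove fixed carbamidomethylation from the search, since these cysteines are unmodified.
5. Run DTT-free wells alongside on your first plate, searching without match-between-runs. Precursor gains can approach a fifth, but experience differs between laboratories, so confirm the benefit.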